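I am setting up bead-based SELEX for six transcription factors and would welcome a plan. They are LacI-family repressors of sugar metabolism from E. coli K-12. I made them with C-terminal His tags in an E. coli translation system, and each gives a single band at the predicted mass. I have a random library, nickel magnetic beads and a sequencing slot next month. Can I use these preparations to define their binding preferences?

Yes, use them. Bacterial translation is a poor bet when the targets are human C2H2 zinc-finger arrays, which give motifs much more often when made in wheat germ extract. Your targets are bacterial helix-turn-helix proteins with no such arrays, and this family is routinely produced in active form with E. coli machinery. There is no reason to change systems.

Capture each repressor on blocked beads and wash away the translation mixture and template DNA. Incubate with the library for about an hour in a near-neutral buffer with moderate salt and some nonspecific competitor DNA. Leave out the inducing sugars, since these generally weaken operator binding. Wash, amplify the retained DNA with as few PCR cycles as practical, and repeat for three or four rounds.

Include a bead-only selection and a repressor whose operator is known, and run everything in duplicate. Sequence the starting library along with each round. Look for roughly palindromic sites, as these proteins usually bind as dimers, and confirm the leading sequences by gel shift.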